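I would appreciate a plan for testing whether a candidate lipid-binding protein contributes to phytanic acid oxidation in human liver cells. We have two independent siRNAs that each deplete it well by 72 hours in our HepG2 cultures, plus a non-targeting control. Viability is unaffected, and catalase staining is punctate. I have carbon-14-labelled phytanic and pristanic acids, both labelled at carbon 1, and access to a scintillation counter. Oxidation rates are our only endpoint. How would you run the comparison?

A standard knockdown comparison will answer this. The choice of cells undermines such experiments when the host is the SV40 large T-immortalized IHH line, which lacks PEX7. Those cells cannot import phytanoyl-CoA hydroxylase, so they have little α-oxidation to lose despite punctate catalase. You are using HepG2, which imports this enzyme and suits the assay. Its sometimes low plasmalogen content matters for ether lipid work, which you are not doing. Keep your cells and use the non-targeting control as the baseline.

1. Seed matched cultures for each siRNA and the control, with replicate vessels for both substrates. Include parallel cultures for protein measurement and for confirming knockdown.
2. At 72 hours, add labelled phytanic acid to measure α-oxidation and, in separate vessels, labelled pristanic acid to measure β-oxidation. Keep substrate and carrier concentrations identical across conditions, and include cell-free blanks.
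3. Incubate in sealed vessels for a period over which product formation is linear.
4. Stop with acid, trap the released carbon dioxide in alkali and count it. Count the acid-soluble products as well, after removing unreacted fatty acid.
5. Sum the product counts in dpm and subtract the blank. Divide by specific activity in dpm per pmol, by hours and by mg protein to obtain pmol per hour per mg.
6. Repeat with at least three independent transfections, and compare each siRNA with its same-day control, reporting the effect and its confidence interval.

If both siRNAs lower phytanic acid oxidation while sparing pristanic acid oxidation, that supports a role in α-oxidation or in delivering its substrate. If both rates fall, consider a shared step such as uptake or activation. An effect with only one siRNA suggests off-target activity, which rescue with an siRNA-resistant construct can help resolve.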